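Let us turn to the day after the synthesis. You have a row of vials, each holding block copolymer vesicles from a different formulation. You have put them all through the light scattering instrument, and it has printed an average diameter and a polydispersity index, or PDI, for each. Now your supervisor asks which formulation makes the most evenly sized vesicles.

Scattered light is dominated by large objects, so PDI reacts to stray aggregates while barely registering small particles. A broad sample can therefore read under 0.1, and samples a few hundredths apart can come out in the wrong order. Taking the square root repairs neither problem. Before you answer, look at every candidate by transmission electron microscopy to see whether it contains only vesicles. Then collect small-angle X-ray scattering, fit the radius distribution, and rank by standard deviation over mean. Until then, tell your supervisor that uniformity is an open question.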